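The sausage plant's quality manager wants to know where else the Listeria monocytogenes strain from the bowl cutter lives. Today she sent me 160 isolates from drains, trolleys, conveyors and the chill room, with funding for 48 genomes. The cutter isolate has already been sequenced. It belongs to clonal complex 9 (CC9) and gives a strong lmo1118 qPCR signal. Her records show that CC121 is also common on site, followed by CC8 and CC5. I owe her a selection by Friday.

A quick selection of lmo1118 positives could leave out an entire drain colonised by the cutter strain. That gene can be present in one isolate and deleted in an almost identical one, however well the cutter isolate amplifies.

So I'll hold each CC9 negative until it proves to be something else, testing for CC121, then CC8, then CC5. First I need our own cycle threshold limits, set just beyond the early true positives using known positive and negative isolates at matched DNA input. A later curve mustn't eliminate anything, as it may be a wrong-CC signal.

Whatever no assay clearly claims gets a species check and priority among my 48 genomes. I'll add a few eliminated isolates to verify them, then CC9 positives covering different rooms and dates. If that overflows, I'll sample both candidate groups and label the rest unresolved. Only genome-wide closeness to the cutter isolate counts as a match.

Heavy loss is known from just one clone and may not apply here. The unassigned genomes will tell me.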